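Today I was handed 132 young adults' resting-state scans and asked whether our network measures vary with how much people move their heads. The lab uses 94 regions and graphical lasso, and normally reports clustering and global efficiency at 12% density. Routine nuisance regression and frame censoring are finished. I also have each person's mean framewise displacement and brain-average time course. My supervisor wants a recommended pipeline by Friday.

My first instinct is to stack the brain average on as series 95, because partial correlations should then condition it away. But with graphical lasso I should expect that to leave the motion relationships intact. Perhaps the penalty suppresses that node's edges, though the explanation isn't settled. What does reduce them is ordinary regression beforehand. So I'll fit region = a + b·average + residual and estimate the networks from those residuals.

Could I skip the average altogether? At 12%, that's risky. The estimator alone is vulnerable from around 5% to 25% density and only settles down in denser graphs. Censoring won't have cured this.

I'll run with and without the regression, adjusting each person's penalty to match densities from 2% to 50%. At each density I'll correlate both metrics with displacement, then bootstrap the difference between pipelines, drawing the same people for each. That gives me a local check on guidance that has little replication.

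Friday's recommendation should retain both outputs, because removing the average can distort later group comparisons.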